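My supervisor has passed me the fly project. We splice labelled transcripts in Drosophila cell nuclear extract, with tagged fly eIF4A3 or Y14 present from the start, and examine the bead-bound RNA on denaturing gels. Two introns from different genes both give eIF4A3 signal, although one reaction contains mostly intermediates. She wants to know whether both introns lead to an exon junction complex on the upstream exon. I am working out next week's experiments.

The essential step is to put 1% Empigen BB into the binding mixture and every wash for half of each reaction, keeping the remainder in mild buffer. Our present signal might come from eIF4A3 sitting in a spliceosome without having closed on the exon, especially where intermediates pile up. Empigen dislodges that loosely held protein.

I can leave out crosslinking. Once MAGOH–Y14 has locked eIF4A3 around RNA, the whole assembly tolerates the detergent, so Y14 is a useful second bait despite its indirect hold. Resistant intermediates would count as well, because the clamp forms before the exons are joined.

The evidence for this behaviour is qualitative and comes from human extracts, so I must check it in fly material. I will include a transcript known to receive the complex and a stalled substrate with a first exon of about 15 nucleotides. The former should survive Empigen with either bait, and the latter should fall to background. If so, I can compare my introns using recovery = (pulldown − tag-only) ÷ input signal × input fraction loaded.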